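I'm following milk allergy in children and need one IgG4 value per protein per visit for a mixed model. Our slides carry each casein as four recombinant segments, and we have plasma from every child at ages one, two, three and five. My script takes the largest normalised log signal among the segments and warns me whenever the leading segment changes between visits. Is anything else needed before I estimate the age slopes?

Yes, check whether the segments travel together. Calculate pairwise Pearson correlations over visits within each child and casein, average across pairs and children, and inspect each segment's trajectory and raw intensities.

Your warning stays silent when one segment has already plateaued and the rest climb beneath it, yet the maximum then gives a slope near zero. Wherever you see that pattern, model (x₁ + x₂ + x₃ + x₄)/4, the mean log signal with the dominant segment retained. If the other three each rise by d, this score rises by 3d/4.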